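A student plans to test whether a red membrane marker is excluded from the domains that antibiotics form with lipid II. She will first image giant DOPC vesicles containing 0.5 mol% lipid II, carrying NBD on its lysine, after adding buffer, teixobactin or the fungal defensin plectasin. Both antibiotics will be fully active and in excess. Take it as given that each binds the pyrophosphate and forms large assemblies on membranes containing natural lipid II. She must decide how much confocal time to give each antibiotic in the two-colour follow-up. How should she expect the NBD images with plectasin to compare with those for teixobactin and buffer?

What does the NBD image actually report? It shows where the labelled lipid II goes. With buffer, I expect an even rim, because DOPC is fluid and the lipid II is dilute. Bright patches need the antibiotic to bind the labelled molecule and then gather it into assemblies large enough to resolve.

Could there be too little active drug? No, that is ruled out. Could crowding quench NBD? It might dim the patches, but I would still expect an uneven rim.

Is labelled lipid II recruited like the natural molecule? The given assemblies formed with natural lipid II, and hers carries a dye on the stem peptide. Both drugs bind the pyrophosphate, so the label first looks safely distant. But what else does each touch? Teixobactin grips the pyrophosphate and the first sugar. It builds fibrils through its own backbone and leaves the stem peptide largely free. A dye on the lysine should ride along into its domains.

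And plectasin? It is a folded protein that covers more of the headgroup, including the start of the stem peptide. The lysine sits right beside the glutamate in that region. Attaching NBD adds bulk and removes a positive charge. That could disturb the bound complex or the packing of neighbouring complexes. Plectasin might then still bind without gathering the labelled lipid. Would excess drug rescue this? Probably not if packing is the problem, and there is no unlabelled lipid II to start the assemblies.

I therefore expect clear bright domains with teixobactin and a mostly even rim with plectasin, much like buffer. I am confident about teixobactin and moderately sure about plectasin. An even rim would not disprove clustering of natural lipid II. She should give most of the two-colour time to teixobactin, and book more for plectasin only if the first images show domains against which exclusion can be scored.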